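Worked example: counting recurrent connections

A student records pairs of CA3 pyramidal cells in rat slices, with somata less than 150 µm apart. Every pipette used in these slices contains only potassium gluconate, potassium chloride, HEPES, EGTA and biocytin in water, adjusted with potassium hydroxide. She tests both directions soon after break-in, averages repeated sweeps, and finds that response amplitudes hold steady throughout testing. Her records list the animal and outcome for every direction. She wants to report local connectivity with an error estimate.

The usual approach divides detected connections by tested directions, and its flaw is that any connection silenced by the recording counts as absent. That is a concern when pipettes carry ATP and GTP, which may spill during the approach and suppress transmission. In rat CA3, such masking may lower an expected 4–5% to 1% or less, although the evidence is limited and the mechanism unproven.

This student's solution contains neither nucleotide, so her pipettes cannot have delivered them. The usual calculation is appropriate, and she needs no comparison of solutions or correction factor. Her steady amplitudes also ease the concern about rundown that comes with omitting nucleotides.

She should count each pair tested both ways as two directions, then calculate p = k/n, where k is the number of connections and n the number of directions. For a 95% interval, she can resample whole animals with replacement, recalculate p each time, and take the 2.5th and 97.5th percentiles. Her report should give both counts, the solution, age, temperature and spacing. As with any slice estimate, it excludes severed connections and responses too weak to detect.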